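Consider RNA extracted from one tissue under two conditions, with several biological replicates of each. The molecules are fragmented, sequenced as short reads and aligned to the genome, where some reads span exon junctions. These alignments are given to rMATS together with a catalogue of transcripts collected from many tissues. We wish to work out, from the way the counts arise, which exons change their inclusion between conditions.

Reads come from molecules, whereas rMATS templates come from the catalogue. For exons A, B and C, let x, y and z count the junctions A–B, B–C and A–C. Using junction reads, inclusion is approximately

ψ = (x + y)/(x + y + 2z).

Suppose the tissue makes A–C and a transcript ending in B, while A–B–C occurs only elsewhere. Then y = 0, yet ψ = x/(x + 2z) moves whenever the two real transcripts change proportion. P can become very small for a cassette event that does not exist. This borrowing is a likely, though untested, source of false calls.

Extra annotated isoforms also supply templates whose paths do exist. The significant list can thus grow substantially with both kinds, and neither a stricter cutoff nor deleting all newcomers separates them.

The formula uses only x + y, so we must inspect the terms. Pool conditions to preserve complete switches, and require split reads for x, y and z individually. Better still, match each whole path to long reads. Report unsupported calls divided by significant calls at several read minimums, and check key events by RT-PCR.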